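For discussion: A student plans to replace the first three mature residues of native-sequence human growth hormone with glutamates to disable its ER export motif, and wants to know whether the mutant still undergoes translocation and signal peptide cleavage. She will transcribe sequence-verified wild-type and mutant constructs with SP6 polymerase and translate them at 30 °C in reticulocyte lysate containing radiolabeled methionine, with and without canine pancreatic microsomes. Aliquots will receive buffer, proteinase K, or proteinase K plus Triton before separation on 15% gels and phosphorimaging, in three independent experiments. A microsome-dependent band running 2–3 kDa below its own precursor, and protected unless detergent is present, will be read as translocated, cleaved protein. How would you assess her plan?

Three added glutamates could alter SDS binding and make the mutant migrate anomalously, which would be troublesome if cleavage were judged against mature wild-type hormone. Here, however, each product is compared with its own precursor. The glutamates are present in both mutant forms, so their effect should be largely shared. Removing the 26-residue signal peptide should still produce a shift of roughly 2–3 kDa, which a 15% gel can resolve.

The substitutions lie immediately after the cleavage site and could affect processing, but they leave the main signal peptidase determinants at positions −1 and −3 intact. Any resulting defect is what the experiment is meant to detect, and protected but uncleaved precursor would distinguish failed cleavage from failed entry. The gel would not reveal cleavage displaced by a residue or two, but she is not claiming to map the junction. Disabling ER export should not interfere, since the assay requires only entry into microsomes.

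Glycosylation can mask signal peptide removal by adding mass, but native pituitary growth hormone has no N-glycosylation sequon, and glutamates cannot create one. Cleavage removes the initiator methionine, yet three methionines remain in the mature chain. The modest loss of label would matter for an exact efficiency calculation, but not for establishing that processing occurs.

A smaller band from internal initiation should also appear without microsomes and remain accessible to protease. A folded or aggregated species that resists proteinase K on its own would be unlikely to show both microsome dependence and detergent-sensitive protection. Inactive or leaky microsomes would be evident from the wild-type reactions.

None of these risks is likely to undermine the stated reading, and I am fairly confident that a band meeting all her criteria would represent translocated, cleaved protein. She should go ahead as planned.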